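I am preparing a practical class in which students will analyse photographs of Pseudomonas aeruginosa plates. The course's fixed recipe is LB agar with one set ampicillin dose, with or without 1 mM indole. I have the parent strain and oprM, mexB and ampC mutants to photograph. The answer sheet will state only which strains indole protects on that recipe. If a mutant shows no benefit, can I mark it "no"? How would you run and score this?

Yes, use your recipe as it stands. Trouble arises when a negative at one indole concentration becomes a claim that a gene is required for protection. On ampicillin agar, these three P. aeruginosa mutants each lack protection at one concentration and show it at another, so that claim would call for lower and higher doses. Your answer sheet concerns only the fixed recipe, and what happens at other concentrations cannot change its answers.

1. Pour four kinds of LB plate: no additions, indole alone, ampicillin alone, and both. Use the course's amounts and keep the solvent the same in all four.
2. Grow independent cultures of each strain, three being a sensible number, and adjust them to the same density.
3. Make tenfold serial dilutions and spot equal volumes on all four kinds of plate.
4. Enclose the indole plates separately from the others. Indole vapour protects the related P. putida, and you want your comparison plates free of it.
5. Incubate for 24 hours, then photograph and count. Correct each count for dilution. Record an empty spot as below the detection limit.
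6. For each culture, divide the count on ampicillin alone by the count with no additions. This is survival without indole.
7. Divide the count with both compounds by the count on indole alone. This is survival with indole, allowing for any effect of indole itself on colony numbers.
8. Score a strain as protected when the second fraction consistently exceeds the first. The parent serves as your usual positive control. If a strain gives no colonies on either ampicillin plate, score it as having no detectable protection.

Head the answer column "Protection detected on the course recipe at 1 mM indole", mark "no" for any mutant that shows no benefit, and use those plates for the class.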